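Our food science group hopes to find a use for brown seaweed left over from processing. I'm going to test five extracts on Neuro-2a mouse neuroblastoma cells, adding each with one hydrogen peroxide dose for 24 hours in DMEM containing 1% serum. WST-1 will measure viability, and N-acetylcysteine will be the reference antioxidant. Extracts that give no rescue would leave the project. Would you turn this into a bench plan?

Test in a second medium, at a comparable level of injury, before any extract leaves the project. In differentiated human SH-SY5Y cells, carnosic acid protects against peroxide in Neurobasal/B27 but scores negative in low-serum DMEM, where the same dose causes about half the viability loss. N-acetylcysteine protects those cells in both. This pattern isn't established for Neuro-2a or seaweed extracts, but if it carries over, you could lose a useful extract while your reference looks perfect.

1. Prepare the cells as usual. One day before treatment, put half in serum-free Neurobasal-A with 0.4% antioxidant-free B27 and half in high-glucose DMEM with 1% fetal bovine serum. Add antibiotics to both.
2. Pilot a peroxide series in each medium to find overlapping levels of partial injury. As starting points, SH-SY5Y work centers on 500 µM for differentiated cells and 375 µM for undifferentiated ones.
3. Apply your series for 24 hours together with vehicle, each extract, 5 µM carnosic acid or 1 mM N-acetylcysteine.
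4. Put vehicle-only, extract-only and cell-free wells in both media. Extracts can interfere with color assays, and toxicity might show in only one medium.
5. Measure WST-1 and also LDH release, which reports membrane damage.
6. Within each medium, compute percent protection as 100 × (extract with peroxide − peroxide alone) / (vehicle without peroxide − peroxide alone).
7. Compare the media, with confidence intervals, at doses where peroxide alone does equal damage.

Let carnosic acid guide later runs. If it protects better in Neurobasal at equal damage, retest DMEM negatives there. If heavier injury brings out similar protection in DMEM, stay with DMEM and increase the peroxide. If protection is equal throughout, keep your original protocol. If it fails everywhere, examine its stock and your injury level before believing any negative.

Take forward each extract that protects in at least one medium.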